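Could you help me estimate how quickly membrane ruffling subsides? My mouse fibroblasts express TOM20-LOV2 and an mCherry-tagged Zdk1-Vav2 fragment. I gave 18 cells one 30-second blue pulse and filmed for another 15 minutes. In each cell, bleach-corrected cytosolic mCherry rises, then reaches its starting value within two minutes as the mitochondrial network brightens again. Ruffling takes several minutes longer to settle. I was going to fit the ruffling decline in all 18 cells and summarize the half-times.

Go ahead with all 18 cells. A lingering response can be misleading when the mitochondrial anchor aggregates and leaves cargo in the cytosol, which is a concern with plain TOM20-LOV2 and GEF-H1 after long illumination. In your cells, however, the cytosolic signal is back at baseline within two minutes and the mitochondria have regained it. The input has ended, so the later ruffling reflects events downstream of Vav2 release.

Use the same ruffling measure throughout, such as ruffle area divided by cell area. Fit each cell's declining phase, from two minutes after the pulse onward, to y(t) = P + A × exp(−kt). Let the plateau P, amplitude A and rate k vary, and calculate the half-time as ln(2)/k. Inspect the residuals to see whether one exponential describes the decline adequately.

Plot the individual half-times with their median and spread, marking which cells came from each independent preparation. Show the mCherry trace above the ruffling trace so readers can see the delay. Your present anchor and pulse schedule can stay as they are.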